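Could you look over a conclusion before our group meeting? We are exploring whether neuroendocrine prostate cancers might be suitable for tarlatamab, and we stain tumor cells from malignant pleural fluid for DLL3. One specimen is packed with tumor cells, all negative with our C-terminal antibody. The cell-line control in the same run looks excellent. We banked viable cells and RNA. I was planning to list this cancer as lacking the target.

Your antibody recognizes the C-terminus, which lies inside the cell, while tarlatamab attaches outside. A differently spliced tail could escape your stain yet leave the tumor drug-sensitive, with your control looking perfect throughout. Support for this is limited and comes from lung cancer, so test your specimen.

List it as "cytoplasmic epitope not detected". Stain intact banked cells with an extracellular DLL3 antibody, and sequence RT-PCR products spanning the tail from both specimen and control. Surface signal with altered splicing suggests you missed the target. Infer low expression only if both stains are negative and transcript is scarce.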